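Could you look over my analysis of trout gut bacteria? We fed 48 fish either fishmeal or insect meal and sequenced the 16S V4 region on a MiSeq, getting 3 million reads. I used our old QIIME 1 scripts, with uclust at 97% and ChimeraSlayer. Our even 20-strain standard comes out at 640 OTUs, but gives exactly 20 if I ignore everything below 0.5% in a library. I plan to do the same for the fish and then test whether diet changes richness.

Please don't carry that 0.5% over to the fish. Each strain in your standard makes up about 5%, so it survives almost any cutoff. Many real gut residents are far scarcer, and your diet effect could lie among them. The likelier source of your 640 OTUs is the pipeline, since uclust can leave hundreds of false ones.

1. Go back to the reads and strip out PhiX and anything else that is not 16S before clustering and chimera checking.

2. Delete OTUs seen only once or twice in the whole dataset. Then provisionally delete those totalling less than 0.005% of all reads, which is 150 if 3 million remain.

3. With diet labels hidden, list the OTUs kept in every fish and the standard at, say, 30, 75, 150 and 300 reads. Stay at 150 unless it removes believable OTUs that are plentiful in a few fish, in which case go lower.

4. Confirm that all 20 strains are present, and align the extra sequences to their references piece by piece. Pieces matching different strains indicate a chimera. ChimeraSlayer can miss those with similar parents or more than two. Whole sequences matching fish libraries suggest contamination.

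5. If the standard is still several times too rich, as I expect, follow up any contamination and reprocess everything with UPARSE, mothur or a denoiser. These usually leave far fewer false sequences, so this step matters most.

6. Estimate leakage between libraries from the share of foreign reads in the standard. Be wary of trace detections, because an abundant OTU passes a whole-table filter even where it has merely leaked in.

7. Rarefy to a common depth and test diet at each cutoff.

Report richness as a relative comparison between identically processed fish. The 0.005% is a convention and true gut richness is unknown, so put most trust in a difference that persists across cutoffs.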